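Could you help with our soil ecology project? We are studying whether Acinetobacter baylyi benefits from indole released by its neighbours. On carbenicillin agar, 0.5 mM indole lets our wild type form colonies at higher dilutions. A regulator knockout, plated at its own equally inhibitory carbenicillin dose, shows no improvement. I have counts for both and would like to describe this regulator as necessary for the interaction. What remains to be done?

Your knockout may respond to a different amount of indole, which matching the carbenicillin cannot reveal. Such shifts are known only qualitatively, chiefly in Pseudomonas aeruginosa with ampicillin, so look in both directions in your species.

Spot dilutions of each strain across 0, 0.1, 0.25, 0.5 and 1 mM indole, both on its carbenicillin dose and on drug-free agar. Should the knockout still fail to respond, try 0.05 mM, 2 mM if it copes, and adjacent drug doses. Give every indole concentration its own container to confine the vapour, and count at 24 hours.

Let S(i) be the count with drug divided by the count without drug at indole dose i. Plot log10[S(i)/S(0)], using detection limits for empty spots and flagging indole toxicity. Retest lone colonies after growth on plain medium to exclude stable resistance.

A repeatable rise anywhere shows that the benefit can occur without the regulator. Reserve "necessary within the tested range" for a flat plot that recovers when you put the gene back.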